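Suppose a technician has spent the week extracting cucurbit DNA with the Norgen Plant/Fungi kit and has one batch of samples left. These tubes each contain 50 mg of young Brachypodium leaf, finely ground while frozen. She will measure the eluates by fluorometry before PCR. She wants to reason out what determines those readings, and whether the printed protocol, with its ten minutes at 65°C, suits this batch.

Measured yield equals the DNA released multiplied by the fraction the column recovers. If heat multiplies release by a and recovery by b, then heated yield / unheated yield = a × b. Cooler lysis wins only when that product falls below one, as it does with this CTAB kit in several eudicot crops, possibly because dissolved mucilage impairs binding. Brachypodium, however, is a grass, and omitting heat costs it roughly a quarter of its yield. She should therefore use 65°C as printed. Evidence for other grasses is lacking, but splitting spare powder between temperatures would check them.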